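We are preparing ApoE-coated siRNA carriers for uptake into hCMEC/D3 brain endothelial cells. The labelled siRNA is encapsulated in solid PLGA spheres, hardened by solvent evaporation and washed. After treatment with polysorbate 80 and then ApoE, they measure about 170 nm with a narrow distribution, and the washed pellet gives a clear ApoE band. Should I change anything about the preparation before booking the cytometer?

Size and protein binding describe a carrier in buffer, and cannot establish that cells will take it up. That gap becomes a trap with electrostatic polyplexes, such as siRNA mixed with PEI, where polysorbate 80 can abolish uptake while those measurements look excellent. Such complexes should receive ApoE without surfactant.

Your siRNA, however, sits inside a hardened PLGA matrix, which does not depend on charge pairing to hold together. Polysorbate precoating is well established for solid nanoparticles, so keep your preparation and book the instrument.

Split one batch into untreated spheres, spheres with polysorbate alone, and spheres with polysorbate followed by ApoE. Apply equal siRNA doses in equal volumes for the same time, and include free siRNA and untreated cells. Wash and harvest the cells, quench external fluorescence with trypan blue if it suits your dye, and compare median fluorescence in live single cells. The difference between the two polysorbate groups tells you what ApoE adds. Repeat with independent batches, then confirm functional delivery by measuring knockdown.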